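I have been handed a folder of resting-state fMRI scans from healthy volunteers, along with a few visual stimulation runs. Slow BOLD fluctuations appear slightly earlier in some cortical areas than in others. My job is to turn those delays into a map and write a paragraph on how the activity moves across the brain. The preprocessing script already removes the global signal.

Before describing movement, I need to ask whether anything moves. Local hemodynamic responses differ by seconds, and arterial arrival by only about half a second, so these lags most likely reflect response timing. I'll map each voxel's best-correlating shift against the gray matter mean, before global regression, then repeat for synchronous stimulation against the activated region's mean. Matching maps would show that the pattern needs no traveling trigger. Removing the global signal won't protect me, because individual networks carry similar delays. Findings differ between labs, so I must check that match myself.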